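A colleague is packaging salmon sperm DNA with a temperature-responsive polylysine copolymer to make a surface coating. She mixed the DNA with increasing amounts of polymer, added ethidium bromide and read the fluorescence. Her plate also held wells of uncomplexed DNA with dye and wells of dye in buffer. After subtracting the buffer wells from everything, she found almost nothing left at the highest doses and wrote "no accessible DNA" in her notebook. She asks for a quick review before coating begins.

Subtracting one dye blank throughout is customary, but it assumes that the polymer leaves the dye's own fluorescence alone. Copolymers of poly(N-isopropylacrylamide), poly(ethylene glycol) and polylysine can dim ethidium by about a quarter with no DNA present. Light from accessible DNA can then make up the loss, so the well appears to contain none.

She should rerun the plate, pairing every dose with a DNA-free well that has the same polymer concentration, dye, buffer, incubation and heating. Relative dye accessibility is then 100 × (S − P)/(D − B), where S is the complex, P its paired blank, D uncomplexed DNA with dye, and B dye in buffer. If B were a fifth of D, quenching by a quarter would turn her zero into roughly 6%.

That degree of quenching rests on preliminary evidence, so she needs her own value, 1 − P/B, at each dose. Because the subtraction is approximate, she should also look for a plateau in the corrected curve and confirm binding by gel retardation. Until then, the notebook entry is unsupported.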